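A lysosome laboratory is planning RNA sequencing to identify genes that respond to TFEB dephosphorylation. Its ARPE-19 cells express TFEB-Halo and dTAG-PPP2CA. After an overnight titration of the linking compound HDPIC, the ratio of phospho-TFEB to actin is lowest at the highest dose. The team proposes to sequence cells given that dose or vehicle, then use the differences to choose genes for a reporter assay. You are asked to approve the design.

**1. Would this comparison identify the intended genes?**

It might instead identify responses to losing TFEB. Chloroalkane bridges such as HDPIC can deplete TFEB-Halo while leaving the remainder phosphorylated. Normalising to actin cannot separate those outcomes, so the reporter could end up tracking the wrong event.

**2. What must be settled before samples are submitted?**

Titrate the compound in lines with matched levels of active PPP2CA, inactive H118Q or the recruiting tag alone. Calculate whole-smear TFEB divided by actin, then phospho-TFEB divided by total TFEB. Approve a condition only if faster migration or a fall in the second ratio depends on both compound and active enzyme. Loss shared by all three lines indicates depletion.

**3. How can the project proceed if there is only depletion?**

Recruit the same phosphatase through bromoTAG and dTAG with non-covalent BDPIC, initially at 100 nM for two hours. Repeat the controls, confirm bridging, and check endogenous TFEB. Run qPCR before paying for sequencing, because even real dephosphorylation and nuclear entry may change transcription only slightly.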